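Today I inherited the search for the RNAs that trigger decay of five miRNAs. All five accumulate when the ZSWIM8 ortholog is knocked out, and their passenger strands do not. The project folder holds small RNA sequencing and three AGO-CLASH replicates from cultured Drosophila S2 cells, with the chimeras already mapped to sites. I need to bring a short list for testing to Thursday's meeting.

I would normally sort sites by chimera count, and the weakness of that is that counts also reflect expression and ligation efficiency. In mammalian libraries, ordinary targets can bury a trigger. There I would filter on pairing and conservation, then sort by the binding energy of the miRNA's 3′ region alone.

These libraries come from cultured fly cells, though, where triggers often are the most abundant chimeras. Fly triggers can also work with little 3′ pairing, so strict mammalian filters might discard the site I want. I will go ahead with counts.

For each miRNA, I will collapse PCR duplicates, total the chimeras at each seed-matched site, and list the top few that recur across replicates. Labs do not all see the same pattern, so I will look up where known fly triggers land in our table.

On Thursday I will propose disrupting those sites and looking for a rise in the miRNA with an unchanged passenger strand. The same edit should add nothing in the knockout cells.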